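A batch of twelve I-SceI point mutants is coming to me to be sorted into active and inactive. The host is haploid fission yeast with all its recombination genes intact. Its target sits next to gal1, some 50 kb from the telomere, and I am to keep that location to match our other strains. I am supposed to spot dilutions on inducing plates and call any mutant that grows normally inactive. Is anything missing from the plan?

By that rule I would call wild-type I-SceI inactive too. Almost every cell lives through efficient cutting next to gal1. About 20 kb disappears on the inward side and a DUF999 repeat ends up joined to another copy, presumably the event that keeps the cell alive. Growth cannot sort my mutants.

With a free choice I would cut at lys1, where survival drops greatly. As the location is fixed, I will score the loss of neighboring DNA.

I need hph+ immediately distal to the target. Its position matters, because beyond the distal repeat it could stay in the repaired chromosome and conceal the cut. I will induce without selection, grow single colonies, and replica-plate them onto 100 μg/ml hygromycin. My score is sensitive colonies divided by total colonies, with wild-type enzyme and a no-enzyme strain in every batch.

I will calibrate that score against Southern blots of cutting for wild type and a few mutants before putting them in order. The spot test is out, and the marker strain gets built first.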